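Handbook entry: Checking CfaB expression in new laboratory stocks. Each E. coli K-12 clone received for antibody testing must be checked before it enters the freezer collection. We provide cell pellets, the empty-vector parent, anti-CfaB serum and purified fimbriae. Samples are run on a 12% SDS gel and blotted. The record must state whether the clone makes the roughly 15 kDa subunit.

1. Prepare clone and parent lysates with matched growth and cell equivalents, so their backgrounds are comparable.
2. Mix purified fimbriae into some parent lysate before adding sample buffer, aiming for the clone's band intensity. This is your position reference. Lysate can slow CfaB, so a correct clone may fail comparison with pure protein.
3. On the first gel, load pure standard, spiked parent, clone and plain parent side by side. The first pair reveals any shift, and the last lane reveals cross-reacting bands.
4. Pass a band that aligns with the spike and is absent from plain parent. Both may sit above pure standard. Set tolerances from repeat runs, because the shift is known from only one gel system and its size is uncertain.
5. If unsure, spike the clone's lysate. One stronger band supports a lysate effect, whereas a persistent doublet suggests different protein forms.

Use mature, untagged standard, since spiking cannot cancel a tag's mass. Record a pass as expression only. Surface display requires antibody agglutination or immunogold microscopy.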